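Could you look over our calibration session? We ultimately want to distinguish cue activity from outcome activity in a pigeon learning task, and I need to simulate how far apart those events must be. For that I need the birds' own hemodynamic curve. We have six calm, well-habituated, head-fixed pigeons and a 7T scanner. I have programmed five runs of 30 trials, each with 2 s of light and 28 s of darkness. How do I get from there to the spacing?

A visual average depends on the bird staying awake, and habituated pigeons with nothing to gain tend to nod off. Your simulation could inherit a weak, poorly defined curve, while deleting sleepy trials might leave too few.

Make each light worth watching. Obtain approval to withhold water the preceding night, then present about 0.2 ml at the beak for 1 s within every light, unconditionally. Give free access after scanning. With the pedestal clamped and the lower jaw free, expect head movement below roughly 0.05 mm.

Manage reward effects by recording the jaw with a piezoelectric sensor and restricting analysis to the primary visual entopallium. Locate it with run one, average the other runs, and fit a double-gamma function convolved with the 2 s stimulus. Expect a peak near 5 s. Convolve candidate schedules with the fitted function and choose one with weakly correlated cue and outcome regressors.

Water's benefit has not been quantified, and your curve will include its effects. Light-only and water-only probes with eye monitoring let you check its contribution.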